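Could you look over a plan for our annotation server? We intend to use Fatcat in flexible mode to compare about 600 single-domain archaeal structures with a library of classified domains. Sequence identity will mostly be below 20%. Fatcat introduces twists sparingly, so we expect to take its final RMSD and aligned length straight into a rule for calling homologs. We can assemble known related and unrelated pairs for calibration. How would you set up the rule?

The usual approach is to score the RMSD left after twisting, and its weakness is that unrelated domains get to twist as well. With Matt and FlexProt on distantly related domains, bending sharply reduces decoy RMSD, and the bent value separates the classes worse than a rigid fit of the same residues. That holds despite Matt's penalized bends of at most 45° or a four-bend limit in FlexProt. Whether Fatcat's economy with twists avoids the problem is unsettled, so start with rigid scoring and validate it on your library.

1. Assemble known homologous pairs and random decoys from different folds. Reserve some whole superfamilies for validation.
2. Run Fatcat flexibly and save the N matched residue pairs from each alignment.
3. Discard the block transformations and reload the untwisted input files. This is the step that matters most, because refitting the twisted output would leave the bends in place.
4. Fit all matched Cα atoms with a single Kabsch superposition. Calculate RMSD = √(Σd²/N), where d is the remaining distance within each pair.
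5. Calculate S = RMSD − mN, with low values favoring homology. The length term keeps short, easily fitted matches from winning.
6. Scan values of m. For each, find the cutoff that retains at least 90% of the training homologs, and keep the combination that rejects the most random decoys.
7. Freeze both numbers and measure sensitivity and false calls on the reserved superfamilies, including decoys with misleadingly similar sequences. This tells you how well the rule carries over to Fatcat.
8. Inspect the missed homologs for hinges. One superposition cannot fit both sides of a large hinge motion, and scoring the two sides separately is the first remedy to try.

Build the server around Fatcat's residue matches and the score from the untwisted coordinates.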